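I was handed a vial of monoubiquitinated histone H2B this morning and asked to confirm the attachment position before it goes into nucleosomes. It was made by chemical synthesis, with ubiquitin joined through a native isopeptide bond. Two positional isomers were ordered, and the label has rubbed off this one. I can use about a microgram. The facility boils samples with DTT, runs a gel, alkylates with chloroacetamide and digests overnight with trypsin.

Could that handling cost me the site? It could if ubiquitin were attached through cysteine, serine or threonine. DTT cleaves thioesters, and heat or long alkaline incubations can deplete esters, which matters most with little material. I would then denature at room temperature and check survival with charged E2 standards.

This conjugate, however, was built with an isopeptide bond, an amide that withstands all those steps. I will submit it under the normal protocol, search for 114.0429 Da on lysine, and read the position from the fragments on either side.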